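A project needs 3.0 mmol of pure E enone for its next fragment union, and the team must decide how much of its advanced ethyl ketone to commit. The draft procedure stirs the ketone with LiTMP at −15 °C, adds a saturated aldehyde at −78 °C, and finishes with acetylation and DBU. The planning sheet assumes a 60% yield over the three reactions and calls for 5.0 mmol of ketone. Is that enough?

The useful product is only the E portion, so the ketone required is n = target/(Y × f × r). Here Y is the total enone yield, f is the E fraction, and r is the recovery from any isomer separation.

The sheet sets f to 1, as though DBU delivered the more stable alkene from every adduct. However, the adducts come from an enolate whose temperature history can affect the final geometry. Above −30 °C, budget for f ≈ 0.75, even with recooling. Then 5.0 mmol supplies only about 2.3 mmol of E, and the requirement becomes 3.0/(0.60 × 0.75), or 6.7 mmol, before separation losses.

It is more economical to raise f. Enolize with 2 equivalents of LiTMP for 30 minutes at −78 °C, allow 20 minutes at an internal −50 °C, and recool before adding the aldehyde. With f and r near 1, about 5 mmol plus a margin should suffice.

These estimates rest on few ketones. Take a small portion through elimination, and obtain f from the crude β-vinyl integrals before committing the stock.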